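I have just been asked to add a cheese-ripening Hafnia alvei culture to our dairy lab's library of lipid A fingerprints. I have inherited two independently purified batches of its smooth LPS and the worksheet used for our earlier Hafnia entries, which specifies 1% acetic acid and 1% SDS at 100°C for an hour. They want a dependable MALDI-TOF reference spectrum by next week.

That worksheet proves nothing about this strain. If it resists, I could archive a tidy spectrum of whichever minority came free. I can't predict that, so I'll hydrolyze a little beside an established strain and silver-stain equal treated and untreated loads on a gel. Should the ladder linger, I'll need a time course, with hourly samples over four hours at 2% acid and SDS, then at 4% if required. I'll keep the mildest ladder-free condition. If I do escalate, batch two gets 1 M acetic acid at 100°C for 1.5 to 4 hours, and the spectra must agree before I file anything.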